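When does a blank on a map mean that nothing is there? Brain imaging software discards dim voxels as lying outside the brain. EEG equipment worn during scanning can darken real cortex, which is then excluded and appears inactive. Any cutoff tuned to ordinary signals can turn unusual ones into apparent absences.

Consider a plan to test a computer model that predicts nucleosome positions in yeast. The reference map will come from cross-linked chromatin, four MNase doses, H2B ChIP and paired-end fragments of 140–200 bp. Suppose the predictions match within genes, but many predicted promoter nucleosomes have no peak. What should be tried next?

Examine the reference before retuning the model. Its length window acts as the brightness cutoff does, and fragile nucleosomes are the darkened cortex. Even the gentlest digest cuts them below the window, so some correct predictions may be scored as errors.

An imaging mask can be loosened, but a wider window leaves short fragments overwhelmed by intact nucleosomes. Instead, build a separate track from the lightest digest's fragments under 140 bp, normalized to their own total. Call peaks with at least five fragments, and remove those explained by breakdown of ordinary nucleosomes. Confirm that the remainder weaken strongly as MNase increases, then add them to the reference and score the model again.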